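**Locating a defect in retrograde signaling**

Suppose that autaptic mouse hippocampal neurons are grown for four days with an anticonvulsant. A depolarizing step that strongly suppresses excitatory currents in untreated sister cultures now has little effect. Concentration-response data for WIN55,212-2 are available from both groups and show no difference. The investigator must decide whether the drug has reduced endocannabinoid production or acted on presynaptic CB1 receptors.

The decision requires two more agonists. WIN is so efficacious that its maximum, and even its EC50, can survive a loss of CB1 function that nearly eliminates endogenous signaling. Spare receptors are the likely explanation. A partial agonist needs most of the pool and therefore falters earlier.

Apply 2-AG at approximately 0.1–10 µM to bypass synthesis, extending the range until both groups plateau. Test the partial agonist THC at 0.01–1 µM. Stimulate at 0.1 Hz, since faster rates weaken its effect. Express inhibition as 100 × (1 − drug amplitude/baseline amplitude), and compare logistic fits.

Diminished responses to both ligands indicate impaired CB1 signaling, although they do not establish receptor loss. Preserved responses to all three agonists favor a supply defect. If 2-AG is weaker, retest a submaximal concentration with 1 µM JZL184 to assess faster breakdown. Examine specificity with full and partial adenosine A1 agonists.

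Support for this pattern is limited and varies between laboratories. Verify it locally by recording all three cannabinoid curves under identical conditions.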